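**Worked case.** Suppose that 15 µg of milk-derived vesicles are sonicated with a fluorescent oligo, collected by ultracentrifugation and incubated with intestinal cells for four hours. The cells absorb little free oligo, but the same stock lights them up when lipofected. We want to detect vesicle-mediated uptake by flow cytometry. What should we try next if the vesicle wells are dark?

A faulty label is the usual suspect, but the lipofected cells clear it. More telling is that a physical separation stands between preparation and measurement. Particles differ in how they separate, so the answer may reflect the sorting. Mouse brains with loose amyloid plaques can go from the highest to the lowest soluble-aggregate reading under harder centrifugation, probably because plaque fragments are removed.

Here the wanted fraction is the pellet, and cargo that fails to return from it would make milk vesicles seem inert.

Similarly small preparations from cultured cells can lose nearly all their oligo signal in one such spin, probably through poor vesicle recovery. Milk vesicles may behave differently, so compare their fluorescence on latex capture beads before and after spinning. A damaging spin should dim the beads. Until recovery is confirmed, load with 1 nmol of oligo in 20 µL and add it all to cells in a final 250 µL. Wash the cells after incubation, and measure the excess over wells given 4 µM free oligo.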